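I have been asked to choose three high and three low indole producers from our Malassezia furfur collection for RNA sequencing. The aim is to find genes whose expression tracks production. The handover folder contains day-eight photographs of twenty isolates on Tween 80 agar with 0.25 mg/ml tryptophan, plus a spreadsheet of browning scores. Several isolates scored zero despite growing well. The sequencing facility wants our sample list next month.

The gene list will only be as good as my groups, and I cannot trust those zeros yet. Tween 80 agar can make a capable producer look weak at this dose. Pigmentation varies with strain, carbon and inorganic sulfur, so removing competing nitrogen is insufficient. Missing sulfur might explain the pale plates, although that is unproven. I could end up sequencing six good producers.

My priority is therefore to rescreen on peptone-free mDixon. Per litre, I need 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar.

I will use 0, 0.1, 0.25 and 0.5 mg/ml L-tryptophan at 30 °C, photographing on days 4 and 8. Uninoculated plates will give me the background colour. Since pigment is both retained and secreted, I will score colonies and surrounding agar against each isolate's tryptophan-free control, ranking before colour saturates.

Pale candidates then go onto minimal medium for about ten days. Per litre, that takes 15 g glucose, 1 g KH2PO4, 0.5 g KCl, 0.5 g MgSO4, 4 ml Tween 60, 1 ml Tween 20, 4 g ox bile and 20 g agar. Neither base gets peptone or ammonium. Anything that browns here has a medium-dependent phenotype and leaves my low group.

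Next I will follow the shortlist in broth for a week, dividing the blank-corrected OD400 of cell-free supernatant by culture OD600 to allow for growth.

Finally, I will run LC-MS on cultures with and without tryptophan, because pale cells can still make indoles. Each low producer must grow comparably, stay pale on both bases and be low in our target compounds.

The evidence behind these media is thin, and neither is proven better, so I will check how well they agree before submitting the samples.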